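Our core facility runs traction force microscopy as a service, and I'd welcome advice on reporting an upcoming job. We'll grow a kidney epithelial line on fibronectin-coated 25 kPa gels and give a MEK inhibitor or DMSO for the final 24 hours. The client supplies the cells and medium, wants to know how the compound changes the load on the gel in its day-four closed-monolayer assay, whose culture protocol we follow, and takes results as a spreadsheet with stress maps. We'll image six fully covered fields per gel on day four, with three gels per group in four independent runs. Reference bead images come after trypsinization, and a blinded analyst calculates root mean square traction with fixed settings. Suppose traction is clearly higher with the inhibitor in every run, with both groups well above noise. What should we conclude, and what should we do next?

A consistent increase across four independent runs would be persuasive, and the main question is what to call it. In a closed monolayer, much of the force passes between cells, and the gel feels only what is locally unbalanced. Higher traction therefore need not mean higher tension throughout the sheet or stronger contraction in each cell. That would limit a mechanistic claim, but your client asked about load on the gel, which is what you measure.

MEK inhibition could also change cell density, size or collective movement over 24 hours, and any of these might contribute to the increase. They would be part of the compound's effect in the client's own assay, so matching densities or testing isolated cells would answer a different question. Differences in coverage should not explain the result either, because every field is fully covered.

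On the technical side, a 25 kPa gel gives small displacements, and noise inflates root mean square values, but both groups being well above noise largely removes that risk. Cells just outside a field can distort the reconstruction near its edges, and regularization affects absolute magnitudes. With the same imaging, fixed settings and a blinded analyst, I think these are unlikely to create a clear difference in the same direction every time. Taking references after trypsinization gives both groups a comparable relaxed state.

You should conclude that 24 hours of the inhibitor increases root mean square traction relative to DMSO in this day-four closed-monolayer assay on fibronectin-coated 25 kPa gels. Go ahead and deliver the spreadsheet and stress maps, with no further experiments. List the field and gel values, calculate the effect and its confidence interval from the four paired run means, and put the maps on a common colour scale so the client can compare them directly.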